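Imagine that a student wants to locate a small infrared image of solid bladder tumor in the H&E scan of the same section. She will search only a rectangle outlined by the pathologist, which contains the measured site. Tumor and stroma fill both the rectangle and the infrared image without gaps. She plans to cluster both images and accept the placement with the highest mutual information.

Tissue clusters have no preset partners across the two images, whereas background should pair with background.

1. When does this matter? It matters when a search includes large background areas, where plain mutual information, which ignores label meanings, tends to peak. Restricted mutual information then offers a soft penalty on tissue–background pairings.

2. Could such pairings occur here? They could not, since her image and the entire rectangle contain only tissue.

3. What should she do? She should maximize plain mutual information within the rectangle, as planned.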